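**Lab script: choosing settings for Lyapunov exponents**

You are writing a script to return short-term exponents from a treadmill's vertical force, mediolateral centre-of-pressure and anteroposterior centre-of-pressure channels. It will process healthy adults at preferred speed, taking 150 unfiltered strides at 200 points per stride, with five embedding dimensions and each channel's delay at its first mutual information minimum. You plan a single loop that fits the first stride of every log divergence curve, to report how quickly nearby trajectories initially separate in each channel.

**Problem.** That loop measures a different part of each curve. The rapid rise ends around 0.5–0.75 stride for vertical force, 1.5–2 strides for mediolateral centre of pressure and later for anteroposterior. One stride overshoots the first bend and falls short of the others.

**Cause.** Slow drift along the belt may lengthen the anteroposterior rise, or the channels' different delays may account for the timings.

**Check.** Plot every channel to its plateau for a few walkers, overlaying step, stride and magnitude-based fits. Retain a fixed window only if it stays inside all the rises and small changes in length hardly move the slope.

**Fix.** Fit over 10–90% of the curve's maximum, a usable option with no assurance of better reliability. Units shift log curves vertically, so define the limits explicitly. As a first attempt, take starting value S and maximum M, and fit between the first crossings of S + 0.1(M − S) and S + 0.9(M − S).

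Have the script save this slope, the one-stride slope, the definition and the curve length, and test condition effects on both slopes.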